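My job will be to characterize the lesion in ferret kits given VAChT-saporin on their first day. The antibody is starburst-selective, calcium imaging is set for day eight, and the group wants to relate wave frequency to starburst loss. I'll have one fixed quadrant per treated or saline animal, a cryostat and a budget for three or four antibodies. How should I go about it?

It's tempting to let the antibody's pattern decide where I look. But that pattern comes from fixed cells, and a poison acts on living ones, whose uptake and fragility I can't see. If I examine only starburst cells and their neighbors, I could declare a broad lesion narrow, and we'd overstate what the waves reveal about them.

Horizontal cells, a layer away, can be lost as severely as the target with this treatment, for reasons nobody has established. Normal photoreceptors and mostly surviving ganglion cells won't warn me.

I'll therefore cut day-eight vertical sections at matched eccentricity and stain for ChAT, calretinin and Brn3a, keeping calbindin to confirm surprises. Counting each class per millimeter through all layers, I'll calculate 1 − (treated density / control density), with animals as replicates. If another class is substantially depleted, we attribute wave changes only to the treatment.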